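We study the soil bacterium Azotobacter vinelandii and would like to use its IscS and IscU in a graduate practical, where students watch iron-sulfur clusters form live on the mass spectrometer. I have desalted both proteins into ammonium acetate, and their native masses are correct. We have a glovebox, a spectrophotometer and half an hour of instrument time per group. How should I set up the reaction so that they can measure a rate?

Change the buffer first, to deoxygenated 200 mM ammonium formate, pH 8.0. Your students' reaction will run in the spray solution, and acetate inhibits IscS-driven assembly. Correct masses tell you nothing about turnover.

In the glovebox, below 2 ppm oxygen, mix 10 µM zinc-depleted IscU with 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Add 0.2 µM IscS to begin. Resist using more to fit the timetable, as +32 Da sulfur adducts will crowd the spectra.

Before the class, record this reaction at 456 nm in a sealed cuvette, alongside an otherwise identical one in 50 mM Tris, 150 mM NaCl, pH 8.0. Expect formate to be slower. The size of the effect may vary between species, so measure it for your pair by dividing the initial formate slope by the Tris/NaCl slope.

Have each group infuse a fresh mixture, note the dead time and plot cluster-bound over total IscU signal for 25 minutes. They should check its timing against your optical curve and label their rate as measured in formate.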